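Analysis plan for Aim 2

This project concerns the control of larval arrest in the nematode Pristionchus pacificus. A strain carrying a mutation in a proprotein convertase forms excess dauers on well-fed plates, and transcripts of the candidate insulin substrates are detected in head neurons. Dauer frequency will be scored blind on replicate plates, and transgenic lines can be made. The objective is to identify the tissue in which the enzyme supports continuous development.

Our primary outcome will be dauer frequency after tissue-specific removal of the enzyme. Rescue will be secondary because, in C. elegans, intestinal convertase can suppress dauers at least as effectively as neuronal convertase, conceivably reaching neuronal substrates by secretion. This rests on little evidence and conflicts, for unclear reasons, with neuron-restricted rescue of other phenotypes elsewhere. We will therefore test it here using single-copy expression in neurons, intestine and muscle.

Fractional rescue will equal (non-transgenic siblings − transgenics)/(non-transgenic siblings − parental strain). A tissue will be called required only if removal there increases arrest.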